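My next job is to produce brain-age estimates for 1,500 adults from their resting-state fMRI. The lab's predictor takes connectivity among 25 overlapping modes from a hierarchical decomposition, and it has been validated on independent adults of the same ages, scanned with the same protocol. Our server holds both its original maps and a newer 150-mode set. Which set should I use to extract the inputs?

If I were building a new connectivity model for this many adults, I would try both scales. Finer fits can make people's connectivity much more alike without necessarily predicting better, so I would compare them on held-out data. Here, though, the predictor is already trained and validated. Its weights belong to particular edges among those 25 modes, and edges from the 150-mode set would be different variables. I will use the original maps, extract connectivity exactly as it was extracted for training, and run the predictor unchanged.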